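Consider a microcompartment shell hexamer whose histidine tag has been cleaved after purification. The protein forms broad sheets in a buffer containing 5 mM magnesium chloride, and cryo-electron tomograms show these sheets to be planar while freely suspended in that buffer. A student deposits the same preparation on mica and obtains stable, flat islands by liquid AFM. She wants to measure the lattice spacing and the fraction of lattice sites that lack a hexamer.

Continue with the untagged protein adsorbed directly in magnesium buffer. Scan several islands at low force with a laterally calibrated scanner, and compare upward and downward scans to check for drift. Measure the distance across a row of hexamer centers and divide by the number of intervals, repeating along all three lattice directions. For the vacancy fraction, divide the empty sites by all sites examined, excluding island edges. Rescan to confirm that the tip is not creating holes.

Direct adsorption needs more thought when a sheet may be curved and its shape is the question. Close adhesion to mica can apparently pull such a sheet flat. One then keeps the histidine tag as a flexible tether and images near pH 6.5 without magnesium, leaving the sheet room to bend.

Here the sheets are already planar when suspended in the same buffer, so there is no curvature for the mica to conceal. Firm attachment is an advantage, because it holds the lattice still enough to resolve individual hexamers.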